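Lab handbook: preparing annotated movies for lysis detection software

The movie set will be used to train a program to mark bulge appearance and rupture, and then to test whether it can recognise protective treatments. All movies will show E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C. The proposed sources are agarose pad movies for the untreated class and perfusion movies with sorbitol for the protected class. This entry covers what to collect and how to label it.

1. Add untreated perfusion movies, matching the sorbitol runs in device, flow rate, cephalexin and medium switch. Bulges in these cells last longer on average under perfusion than on pads without any protection. With only the proposed sources, the software could learn to call the device's effect protection.
2. Tag every movie with its platform, so that perfused treatments are always evaluated against perfused controls. Pad movies remain suitable controls for treatments applied on pads.
3. Mark appearance and rupture by the same rules everywhere, because the interval between them is the lifetime being compared.
4. Try a separate label for detachment, placed on the frame where a bulge leaves its cell, and report the detached fraction with each condition's lifetimes. Free bulges can stay intact without growing, which probably accounts for the longer lifetimes, and their survival is a different measurement from the cell's.
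5. Retain the untreated perfusion movies after relabelling, since the extra label isn't known to remove the gap with pads. Define the reference value for protection as the delay beyond those movies.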